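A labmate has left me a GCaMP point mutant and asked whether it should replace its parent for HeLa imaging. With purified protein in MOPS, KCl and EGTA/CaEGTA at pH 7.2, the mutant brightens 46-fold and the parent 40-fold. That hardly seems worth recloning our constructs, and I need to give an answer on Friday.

That buffer has no magnesium, unlike cytosol. Millimolar Mg²⁺ can multiply calcium-free fluorescence severalfold without affecting the saturated value, and one mutation can sharply change that sensitivity. This small gap could therefore widen or reverse in cells. I will read both proteins at equal concentration, calcium-free and saturated, with and without 1 mM free Mg²⁺ after allowing for chelation, then compare Fsaturated/Fcalcium-free with magnesium present. Evidence that this predicts cellular gains is limited, so I will confirm in HeLa with ionomycin and histamine. Until then, the mutant stays.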